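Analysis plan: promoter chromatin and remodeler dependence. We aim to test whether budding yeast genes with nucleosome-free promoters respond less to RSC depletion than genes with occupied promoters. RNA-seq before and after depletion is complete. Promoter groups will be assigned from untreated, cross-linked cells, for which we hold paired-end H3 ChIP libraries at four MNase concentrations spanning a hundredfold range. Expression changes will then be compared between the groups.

The H3 libraries include a very light digest, whose short inserts can reveal occupants that would otherwise contaminate the nucleosome-free group. Fragile nucleosomes are already cleaved there, leaving both mononucleosomal and all-size coverage deceptively low.

Before grouping genes, we will extract inserts under 140 bp and calculate counts per million against each digest's short-insert total. Promoters will form a separate fragile group when a lightest-digest peak lies within 200 bp upstream of the start site, occupies a mononucleosomal trough and declines with increasing enzyme. Only then will we compare expression, treating uncalled promoters as provisionally depleted.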